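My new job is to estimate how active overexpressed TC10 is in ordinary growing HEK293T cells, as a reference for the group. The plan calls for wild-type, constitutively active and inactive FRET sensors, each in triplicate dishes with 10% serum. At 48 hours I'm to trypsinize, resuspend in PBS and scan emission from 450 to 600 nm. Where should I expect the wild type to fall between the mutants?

The question is about undisturbed cells, but I'd be looking at cells that have just been through a treatment. Signalling adjusts fast enough that getting a sample ready can replace the state I want with a new one. I've met this with drugs used to hold ribosomes in place: prolonged treatment can lose the protein association it was meant to preserve, probably because the cell shuts down the initiation of translation.

For me the preparatory treatment is trypsin. The mutants are locked in their states, so they would look reassuring while only the wild type moved. I couldn't deduce which way, but for this sensor it's known to be downward. I should expect a value near the inactive mutant, and might wrongly report that TC10 is mostly off during growth.

In attached cells the sensor reads about as high as the active mutant, and trypsinization alone abolishes that. I'll therefore grow all three on coated glass and ratio-image them in place. From background-corrected YFP/CFP ratios I'll calculate (R − R_inactive)/(R_active − R_inactive), expecting nearly one. I'll also run a trypsinized set and label the two references separately: attached for anyone testing GAPs, and detached for anyone needing a low baseline to test GEFs.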